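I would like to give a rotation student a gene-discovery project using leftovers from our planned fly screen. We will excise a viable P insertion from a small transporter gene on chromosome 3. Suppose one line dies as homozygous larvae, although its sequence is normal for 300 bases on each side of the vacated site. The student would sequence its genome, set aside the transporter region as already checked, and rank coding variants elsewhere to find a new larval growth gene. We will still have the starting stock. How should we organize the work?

That ranking could name a new growth gene for a defect that belongs to your transporter. A fly chromosome carries plenty of plausible variants, and you would have excluded an entire locus after reading only 600 bases.

A lethal excision with no transposon remnant can still be an allele of the target and can carry a tiny indel 1–2 kb away. Those indels are documented for just one insertion, at *acal*, so their frequency and distance at your locus are unknown. Have the student locate the lethality before ordering a genome.

1. Cross the lethal line and the starting stock separately to a deficiency covering the transporter, and score survival of progeny without balancers. If both complement, outcross and search elsewhere. If only the lethal line fails, follow the remaining steps.
2. Cross it to independent transporter alleles and to mutations in the genes on either side.
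3. Place it over a GFP balancer and prepare DNA from nonfluorescent embryos, which are the homozygotes.
4. Read the full transcribed region and both flanks, roughly 5 kb for a small gene. Sequence every amplicon, since losing a few bases will not visibly shift a band.
5. Align against the starting stock, its background strain, the reference and other alleles. Differences from the reference alone may be inherited polymorphisms.
6. Repeat the PCR independently for any unique change. Even when confirmed, it is a candidate and may be incidental. If nothing is unique, try extending the sequenced interval.
7. Attempt rescue with a genomic transgene. Success assigns the phenotype to the region in the construct, though it does not prove which bases matter. Don't substitute an expression assay, because a defective gene can make normal amounts of RNA.

Launch the gene-discovery project only if the deficiency complements and the lethality recombines away from the transporter. If it maps to the transporter region, make characterizing that allele the rotation.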